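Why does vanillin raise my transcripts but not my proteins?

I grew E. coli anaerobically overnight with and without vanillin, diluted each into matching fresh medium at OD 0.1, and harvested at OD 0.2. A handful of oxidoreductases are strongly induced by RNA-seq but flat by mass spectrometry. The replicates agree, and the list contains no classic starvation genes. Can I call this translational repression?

Not yet. After one doubling, half your biomass is inherited. Fermentation products in the untreated overnight can induce those same oxidoreductases, possibly more strongly than in a treated overnight that has already removed its vanillin. Old protein in the control then balances new protein in the treated cells. Neither matching media nor missing starvation genes excludes this.

Quantify the enzymes in both overnights separately, and resample after about eight doublings of exponential growth. Carryover predicts an enzyme-rich control inoculum and a gap that closes. Meanwhile, report the mismatch, the single doubling and this possible cause.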